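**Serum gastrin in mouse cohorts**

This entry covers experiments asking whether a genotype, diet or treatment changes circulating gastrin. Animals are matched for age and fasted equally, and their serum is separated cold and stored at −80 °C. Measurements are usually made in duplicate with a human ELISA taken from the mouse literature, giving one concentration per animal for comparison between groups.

Include serum from known high-gastrin mice before accepting any negative result.

1. Plate four such sera and four matched normal sera, because even published human kits can miss genuine mouse elevations. How commonly this happens is unknown.
2. Add spike and dilution wells to detect interference. Passing these does not prove that mouse gastrin is being measured.
3. Confirm that the control groups differ by roughly the expected amount, since this shows that the kit responds in mice.
4. If they do not, move to a mouse-validated radioimmunoassay, because the cohort comparison cannot be interpreted.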